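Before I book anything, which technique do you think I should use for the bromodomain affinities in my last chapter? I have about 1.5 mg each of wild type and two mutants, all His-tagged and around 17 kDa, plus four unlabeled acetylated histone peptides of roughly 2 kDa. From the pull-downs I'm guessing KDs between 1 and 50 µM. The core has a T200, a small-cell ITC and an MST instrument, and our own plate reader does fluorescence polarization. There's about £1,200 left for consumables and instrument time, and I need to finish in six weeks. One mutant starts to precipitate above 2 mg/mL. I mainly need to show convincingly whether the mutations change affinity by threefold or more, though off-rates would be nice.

I'd use the T200 with steady-state fitting, which needs little protein and comfortably resolves threefold changes. Off-rates will probably be too fast to measure.

1. Capture and covalently couple each protein on one NTA chip at 1,000 to 2,000 RU, leaving the first channel as reference.
2. Inject twofold peptide dilutions from about 0.2 to 400 µM at 15 °C, in triplicate. Check stock pH, since residual TFA causes artifacts.
3. Repeat one concentration throughout to track activity.

Budget for two chips and three days, checking core rates first. Spend any remainder confirming one peptide by ITC, as all twelve pairs with replicates would exhaust your protein. If immobilization kills binding, switch to competition FP, which needs one fluorescent version of your tightest peptide.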